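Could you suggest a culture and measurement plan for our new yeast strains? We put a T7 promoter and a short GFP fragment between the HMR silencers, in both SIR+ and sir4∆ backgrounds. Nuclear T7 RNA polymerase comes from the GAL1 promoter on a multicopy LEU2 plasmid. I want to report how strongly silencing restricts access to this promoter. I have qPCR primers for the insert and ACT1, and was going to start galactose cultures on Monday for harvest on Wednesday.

Growing the cells in galactose throughout is the natural choice because it sidesteps induction kinetics, but it could hide most of your effect. Silenced HMR holds off the polymerase early and then leaks. By Wednesday, a barrier of a hundredfold or more could read as only a few-fold. Here is what I would do instead.

1. Streak from stocks that have never seen galactose, onto plates without it. Include empty-vector versions of both strains, since derepressed HMR makes some RNA on its own.
2. Start three independent overnights per strain at 30°C in synthetic medium lacking leucine, with 2% raffinose. Leave out glucose, which would slow the response.
3. Dilute to OD600 0.15 in the same medium. At 0.7, collect your zero sample.
4. Add 10 mL of warm 20% galactose per 90 mL of culture and start a timer.
5. Harvest after 30 minutes and 1, 2, 4 and 8 hours, topping up with warm galactose medium to stay at OD600 0.7–0.8. Quickly spin down two pellets each time, snap-freeze them, and store them at −80°C.
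6. Use one pellet for a polymerase immunoblot, so that poor induction cannot pass for silencing.
7. Extract total RNA from the other and make cDNA with random primers. Oligo(dT) could miss much of the T7 product.
8. Divide insert/ACT1 in sir4∆ by insert/ACT1 in SIR+ at each time. Run a dilution series of sir4∆ RNA, and give a lower bound wherever SIR+ falls beneath the detection limit.

Plan to feature the two-hour value, explicitly labeled, but use your first run to confirm that the mutant is then well induced and SIR+ is still close to its starting level. The mutant will probably peak nearer four hours, but waiting gives SIR+ time to creep up.

When you write this up, describe it as inhibition of transcription. These measurements cannot tell you whether the polymerase failed to bind or was stopped afterward.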